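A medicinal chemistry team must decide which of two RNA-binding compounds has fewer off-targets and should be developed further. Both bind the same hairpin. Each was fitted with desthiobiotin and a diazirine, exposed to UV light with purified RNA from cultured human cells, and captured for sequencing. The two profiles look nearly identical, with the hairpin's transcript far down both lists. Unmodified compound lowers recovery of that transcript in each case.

Question 1. Can the team call the compounds equally selective?

No. Both probes share a tag and linker that may touch many RNAs weakly and become crosslinked to them. That common background could mask the intended target and any differences between compounds. Displacement of the hairpin leaves this possibility open.

Question 2. What experiment would support the decision?

Replace the desthiobiotin on each probe with a small alkyne. Irradiate with RNA, precipitate, and then click on desthiobiotin azide before capture. Losing perhaps half the RNA is preferable to keeping a misleading mixture. Sequence triplicates of each probe against a matched ligand-free diazirine-alkyne. Shortlist transcripts with log₂ fold change above 0.5 and adjusted p below 0.05, and verify them by competition before comparing off-targets.

Question 3. How can the team tell whether the redesign helped?

The benefit has not been established in human RNA, so they should assay the hairpin and two unrelated transcripts by RT-qPCR. The target-to-unrelated ratio should rise, free compound should lower only the target, and the control should capture almost nothing.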